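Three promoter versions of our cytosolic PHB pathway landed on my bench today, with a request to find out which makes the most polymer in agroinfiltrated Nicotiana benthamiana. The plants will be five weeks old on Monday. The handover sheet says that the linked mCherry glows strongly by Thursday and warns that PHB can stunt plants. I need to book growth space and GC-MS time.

I will book the plants for thirteen days. Bright mCherry shows expression, but PHB collects slowly in the cytosol, and cutting leaves on Thursday to spare them could make all three promoters look dead. I will mark Monday's patches, infiltrate them again on day 5 with the same mixtures freshly grown, and harvest on day 13, recording any injury. Pathway-free controls get both doses too. Ranking waits until the reference beats those controls and the quantification limit. The best timing is unknown, so only a pilot showing earlier polymer would justify shortening this.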